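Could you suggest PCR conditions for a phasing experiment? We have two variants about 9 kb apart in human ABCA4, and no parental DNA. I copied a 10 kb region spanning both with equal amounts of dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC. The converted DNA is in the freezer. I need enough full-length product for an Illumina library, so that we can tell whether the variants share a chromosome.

Your patterns arise because each copy receives methylcytosines at random. TET2 protects these, and APOBEC turns the remaining cytosines into uracil. Although the patterns are now fixed, ordinary dNTPs may give little or no 10 kb product. **Put 5-methyl-dCTP in this PCR too.** It pairs with G, so your patterns survive.

Use a long-range polymerase that accepts uracil templates and methylated nucleotides. In 50 µl of 1× buffer, include your DNA, about 2 mM magnesium, 0.3 µM of each conversion-compatible primer, 200 µM each of dATP, dGTP and dTTP, and 100 µM each of dCTP and 5-methyl-dCTP.

After two minutes at 94 °C, cycle through 94 °C for 15 seconds, annealing for 30 seconds, and 65–68 °C for 10–15 minutes. The evidence is limited and qualitative, so run a standard-dNTP tube alongside. Sample both between cycles 15 and 30, and take the earliest adequate full-length product.

Aim for at least 100-fold coverage per template and ten templates per haplotype, and sequence unconverted DNA to restore the original bases.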